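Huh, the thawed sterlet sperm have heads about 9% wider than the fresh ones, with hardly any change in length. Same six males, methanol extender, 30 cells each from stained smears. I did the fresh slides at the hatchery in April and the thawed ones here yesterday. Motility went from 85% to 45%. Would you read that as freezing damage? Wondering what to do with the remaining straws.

I wouldn't read the widening as freezing damage yet. The motility drop is real evidence of damage, though 45% is an ordinary, usable result for thawed sterlet sperm. The width comparison is weaker because the fresh and thawed slides also differ in place, date and medium.

My first suspect is preparation, so check which stain and timings you used each time. Diff-Quik and plain eosin can swell Russian sturgeon heads even after fixation, more so with longer staining, and sterlet may behave similarly. Drying speed, smear thickness, stain batch and extender residue also affect apparent width. Sterlet heads are only about a micrometre wide, so 9% is roughly 0.1 µm, and a slightly fuzzier edge could add that while barely changing length in percentage terms. Real swelling from membrane damage or osmotic stress comes next, and is quite plausible. A simple calibration error is unlikely, as length would have changed too.

Start with the check that costs no straws. If you have the April slides, photograph both sets on one microscope in one session, code the images and remeasure them blind. If the gap disappears, it was imaging or tracing. If it stays, look at whether most or all six males show it, and at the spread of widths. A distinct group of swollen heads suggests damage, whereas a uniform shift could be either cause.

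Then thaw one straw from each of two or three males. Make smears as before, and fix another portion in about 2% buffered glutaraldehyde to measure wet. If the stained heads are wider or rounder, try Spermac and check it the same way: fix for 5 minutes, dry at 37 °C for 15, then give 1 minute each in A, B and C, washing in tap water after each. Run SYBR-14 and propidium iodide on the unfixed remainder if you can, and check the acrosomes, which matter in sturgeon. The decisive comparison needs fresh milt, so at the next stripping split each sample into fresh, extender only and frozen, and prepare them all identically, by a method that doesn't swell the heads.

Keep the other straws in liquid nitrogen, as nothing here justifies discarding them. If they're meant for breeding, run a small fertilisation trial, ideally with a fresh control, use the sperm promptly after thawing, and allow roughly twice the usual sperm dose to begin with. Hatching rate will tell you much more about their value than head width.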